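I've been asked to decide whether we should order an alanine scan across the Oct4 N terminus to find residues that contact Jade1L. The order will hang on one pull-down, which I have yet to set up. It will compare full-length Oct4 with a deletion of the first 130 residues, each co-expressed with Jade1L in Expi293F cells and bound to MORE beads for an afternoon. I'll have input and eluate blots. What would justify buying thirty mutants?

I need to see the deletion present on the beads and still failing to bring Jade1L along. An empty lane won't do, because this construct seems to get degraded in Expi293F lysate during binding, even when cold and with cocktail. My starting input wouldn't reveal that, and we could buy thirty mutants to explain a missing protein.

MG-132 seems to protect it, so every lysate, including the Jade1L-only control, gets 20 µg/mL on top of the cocktail before I add beads. I'll dilute the 10 mg/mL DMSO stock 1:500 and supplement my dilution and binding buffers equally.

Full-length Oct4 lowers Jade1L levels in these cells and the deletion doesn't, so I can't compare raw bands. My score will be bound Jade1L over input Jade1L, minus that ratio for the control. I'll stay below saturation and blot the shared tag to match Oct4 recovery.

If the deletion is recovered comparably and scores clearly lower, I'll order the scan. If it scores as well as full-length Oct4, I'll recommend looking elsewhere in the protein.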